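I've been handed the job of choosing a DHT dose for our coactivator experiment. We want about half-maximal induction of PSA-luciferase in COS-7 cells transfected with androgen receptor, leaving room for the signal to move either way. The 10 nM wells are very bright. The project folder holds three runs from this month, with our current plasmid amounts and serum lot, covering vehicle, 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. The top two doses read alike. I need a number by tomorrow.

The natural first move is to fit the existing readings and take the EC50. Is there any reason I shouldn't?

I would worry if I had only the bright 10 nM result and a binding constant. A natural PSA promoter can need far more hormone than affinity implies, staying almost silent at 1 nM where a simple tandem-element reporter works well. A dose guessed that way might give me nothing. That behavior isn't consistent across labs, and the way to check is a closely spaced titration in one's own system.

The folder already holds exactly that. It uses our promoter, cells, receptor amount and serum, fills the gap between 1 and 10 nM, and reaches a plateau. Whatever steepness this promoter has is already in the readings, so I'm only interpolating.

I'll do the ordinary fit, fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as concentration and n free. After looking over the residuals and agreement between runs, I'll use the fitted EC50. No further pilot is needed.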